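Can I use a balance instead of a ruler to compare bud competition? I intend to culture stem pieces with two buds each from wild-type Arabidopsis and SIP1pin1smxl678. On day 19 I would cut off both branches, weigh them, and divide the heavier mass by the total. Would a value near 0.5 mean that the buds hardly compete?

Best answer: Not by itself. In SIP1pin1smxl678 explants, one bud often dominates and then stops, after which the other grows. The branches end up closer in length, and harvest weights cannot recover that order either.

Before cutting anything, measure both buds daily through day 19. For each explant, plot top length against bottom length and join successive days. A diagonal path means simultaneous growth. A path that follows an axis and then bends toward the diagonal means a handover. If you see those bends, publish the paths beside your ratios and do not call low values weak competition.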